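To find which brain cells control sleep, fly researchers switch them on with a genetic driver. Sometimes extra sleep is followed by less, which looks like a rebound. But the driver also labels the nerve cord, and that is probably where the second effect originates.

Now consider microbiologists confirming that an inoculated strain has colonised mice. Their seven-gene fingerprint can also fit bacteria that the animals already carried, so cultures match even when the newcomer fails. In both fields, you can get your positive result from the wrong population.

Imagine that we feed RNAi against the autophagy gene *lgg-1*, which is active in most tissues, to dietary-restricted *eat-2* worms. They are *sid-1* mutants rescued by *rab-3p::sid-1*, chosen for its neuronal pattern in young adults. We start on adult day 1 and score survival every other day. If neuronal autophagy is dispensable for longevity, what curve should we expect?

Ask what guarantees the identity of the affected cells. It is a single selector, checked only early on. Anything else that it comes to include will contribute under the target's name. Our promoter stands where the driver and fingerprint stood, and the old intestine where the cord and residents did. So the curve could shift left even if neurons don't matter. Intestinal autophagy knockdown alone can cost such worms a tenth to a fifth of their lifespan, although leakage itself hasn't been shown to do so.

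Remember that *rab-3* transgenes can express in gut from about day 5, which leaves most of the assay exposed. Test this strain for intestinal silencing on days 5 and 10, and run an intestine-only knockdown alongside. Until the gut is excluded, read shorter life as neuronal, intestinal or both.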